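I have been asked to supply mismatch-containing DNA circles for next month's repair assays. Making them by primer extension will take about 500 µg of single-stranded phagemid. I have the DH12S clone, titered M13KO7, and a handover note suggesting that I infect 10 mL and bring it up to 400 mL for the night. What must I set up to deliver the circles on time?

I should grow two 200 mL cultures to OD600 0.6 in 2 L baffled flasks, and only then infect them. Each needs about 3 × 10¹¹ pfu, followed two hours later by kanamycin to 75 µg/mL and undiluted overnight growth. My template supply depends on how many cells I infect at the outset. Expanding 10 mL could leave me nothing to extend, and surplus helper would not rescue it. Other labs' experience is mixed, so I will dilute a small side sample and compare its particle DNA with the flasks' on a gel before purifying.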